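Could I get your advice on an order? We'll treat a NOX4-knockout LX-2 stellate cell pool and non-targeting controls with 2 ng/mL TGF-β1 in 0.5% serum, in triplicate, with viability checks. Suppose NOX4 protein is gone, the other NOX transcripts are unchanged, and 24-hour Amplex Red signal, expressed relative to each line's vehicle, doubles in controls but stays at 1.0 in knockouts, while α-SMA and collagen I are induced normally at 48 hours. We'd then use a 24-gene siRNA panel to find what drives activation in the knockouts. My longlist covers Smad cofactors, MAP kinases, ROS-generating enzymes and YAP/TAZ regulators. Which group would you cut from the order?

The ROS enzymes are the tempting cut, since your knockouts would activate without the peroxide rise, so I looked at what could make that inference wrong. Surviving NOX4-positive cells in the pool are an unlikely explanation. With the protein undetectable and the induced signal gone, a small unedited minority could hardly supply normal amounts of α-SMA and collagen I. Low serum can stress cells and distort a peroxide reading, but both lines get the same medium and you are checking viability.

Amplex Red has its own limits. It relies on added peroxidase, so it mainly reports peroxide that escapes the cell, and a 24-hour reading could miss an early mitochondrial burst. That leaves room for local redox signalling, but gives you no positive reason to favour it over Smad cofactors, MAP kinases or YAP/TAZ, all of which have direct routes to these genes. I wouldn't add N-acetylcysteine to settle it, because that thiol can also interfere with disulfide-linked TGF-β1 itself, making any inhibition ambiguous.

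What does concern me is that making a knockout also gives the cells weeks to adapt, and dividing by each line's own vehicle erases any resulting shift in baseline. Controls going from 100 to 200 units and knockouts sitting at 200 throughout would give exactly your ratios. So would knockouts sitting at 80. In the first case another source, or weaker scavenging, has restored the peroxide, and ROS enzymes become strong candidates, although some labs find such a rise after NOX4 loss and others don't. Unchanged NOX transcripts don't exclude this, since several of those oxidases are controlled by subunit assembly or calcium, and mitochondria need none of them.

I would cut the ROS-generating enzymes, with one check before you send the order: compare the blank-subtracted Amplex Red signals per cell between lines on the same plate. If knockouts sit near or below control vehicle, which I think more likely, go ahead with reasonable confidence. If they approach treated controls, keep that group and trim the most redundant MAP kinases instead.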